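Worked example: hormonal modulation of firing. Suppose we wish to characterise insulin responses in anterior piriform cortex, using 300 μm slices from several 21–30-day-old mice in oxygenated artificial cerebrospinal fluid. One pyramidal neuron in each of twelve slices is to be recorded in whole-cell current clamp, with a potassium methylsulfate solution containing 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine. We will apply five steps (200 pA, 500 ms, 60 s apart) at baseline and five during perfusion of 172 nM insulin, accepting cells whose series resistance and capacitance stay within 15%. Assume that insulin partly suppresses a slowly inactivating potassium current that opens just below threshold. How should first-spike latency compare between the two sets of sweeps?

A potassium current that opens just below threshold opposes the injected current as the cell approaches firing. Because it inactivates slowly, it prolongs the ramp to the first spike. When insulin suppresses part of it, more of the 200 pA goes into charging the membrane, and threshold is reached sooner. The 60 s intervals allow the channels to recover, so successive sweeps start from much the same state.

Since insulin always comes second, could dialysis through the pipette wash out its signalling before we measure it? That would require substantial rundown within a recording of roughly 10 to 20 minutes. The ATP, GTP and phosphocreatine sustain phosphorylation over this period, and methylsulfate preserves excitability comparatively well, so losing the response is unlikely. The 15% limits also exclude cells whose access changes appreciably.

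We can therefore average the five sweeps in each condition and compare the twelve neurons with their own baselines. The size of the shift will vary between cells, but first-spike latency should be shorter during insulin than at baseline.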